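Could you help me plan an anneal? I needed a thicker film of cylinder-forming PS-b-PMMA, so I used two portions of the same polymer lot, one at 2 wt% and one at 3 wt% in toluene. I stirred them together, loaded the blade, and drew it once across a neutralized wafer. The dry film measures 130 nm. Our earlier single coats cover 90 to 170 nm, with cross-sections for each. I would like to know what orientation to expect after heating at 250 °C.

A thickness reading like yours can come from one wet film drying or from several coats accumulating. In the latter case, the layers can apparently order separately before their boundary heals, leaving a lasting orientation that total thickness would not predict. Your portions were mixed as liquids and spread in one pass, so no such boundary formed.

Take your prediction from the earlier coats nearest 130 nm. Match their substrate treatment, drying conditions and annealing schedule, quench below the glass transition, and confirm the orientation with a routine cross-section.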